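In C57BL/6 mouse tongues one day into oral candidiasis, four days of CSF1R blockade depletes Langerin⁺ dendritic cells (DCs). Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells, monocytes and neutrophils show no clear decline. If you treat blockade as routine macrophage depletion, you risk crediting a phenotype to the wrong cell or mistaking steady counts for failed treatment.

Why Langerin⁻ counts hold up is unknown. Infection alone lowers Langerin⁺ numbers and adds Ly6C⁺CCR2⁺ cells to the Langerin⁻ gate, so recruits could hide a loss of resident macrophages.

In these tongues, blockade also reduces IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells. Loss of IL-1β, IL-6 and IL-23 from Langerin⁺ DCs is a likely explanation, although depleted or disabled macrophages could also account for it.

An ordinary antibody-versus-control comparison is still enough if you only want to know whether blockade changes an outcome. To learn which cells are lost, count each subset, and do so afresh for other tissues or regimens.

One workable regimen is intraperitoneal AFS98 at 2 mg on day −3 and 0.5 mg on days −1 and 0 relative to infection. One way to recover the cells is to trim away muscle, mince, and digest for 45 minutes at 37°C with trypsin (1 mg/ml), collagenase IV (2.4 mg/ml) and DNase I, without a density gradient.

Divide live CD45⁺CD11c⁺MHCII⁺ cells by Langerin and CD11b. EpCAM can replace Langerin for sorting. Do not define macrophages by CD64, because Langerin⁺ cells in uninfected tongues are CD64-high yet express the DC factor Zbtb46.

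Estimate residents by counting Ly6C⁻CCR2⁻ cells in each Langerin⁻ subset. Because recruits can lose those markers, include uninfected groups with and without antibody. If residents fall, treat the depletion as broad. If they hold steady while Langerin⁺ cells fall, treat it as selective within that gate. Counts do not show whether the remaining cells still function, so in either case use a Langerin-specific method before assigning a phenotype to these DCs alone.

Above all, expect to lose Langerin⁺ DCs in the infected tongue, and judge whether treatment worked by that loss. Before naming the cell behind a phenotype, compare absolute counts of Langerin⁺ DCs, Langerin⁻ residents and recruits separately against infected, isotype-treated controls.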